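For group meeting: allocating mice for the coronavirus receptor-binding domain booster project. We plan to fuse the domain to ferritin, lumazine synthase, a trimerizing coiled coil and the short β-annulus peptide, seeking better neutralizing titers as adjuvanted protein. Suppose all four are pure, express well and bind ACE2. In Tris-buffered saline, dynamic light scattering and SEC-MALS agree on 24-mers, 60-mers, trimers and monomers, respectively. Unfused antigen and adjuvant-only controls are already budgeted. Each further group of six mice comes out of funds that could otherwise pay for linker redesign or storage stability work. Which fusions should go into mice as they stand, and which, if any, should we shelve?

Ferritin and lumazine synthase form the expected particles and bind ACE2, so both earn mice. Antibodies against the scaffolds could compete on boosting, but that seems unlikely to erase the benefit of multivalent display. The trimer is also correctly assembled and tests whether a much smaller scaffold is enough. Purity and receptor binding make contamination or gross misfolding minor concerns throughout.

The tempting saving is the β-annulus fusion, since a monomer should behave like the unfused control. But will it still be a monomer when a B cell meets it? This peptide comes from a plant virus capsid and assembles by associating with copies of itself, in a concentration-dependent way. SEC dilutes the sample, and although light scattering agrees, both measurements describe protein in plain buffer. The attached domain might block assembly altogether, or the protein might simply be below its assembly threshold.

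The injected material will have a different history. Depending on the adjuvant, it may be packed onto a mineral surface or held at an interface, and it will then sit at body temperature in crowded tissue. Weak contacts between neighbouring peptides could build clusters there, and even irregular clusters can crosslink B cell receptors. A short peptide also offers few competing epitopes, which is attractive in a booster. I can't say that clustering will happen, but the sizing result is too weak a predictor of titer to justify dropping it.

Linker redesign would address a failure I haven't established, and storage work is more useful once there is a lead. Six mice would test directly for a large gain over the unfused antigen already budgeted.

I would put all four fusions into mice as they stand, at equal molar doses of the domain in the same adjuvant, and shelve none. I am fairly confident in that allocation, and think the β-annulus fusion has a real chance of beating unfused antigen.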